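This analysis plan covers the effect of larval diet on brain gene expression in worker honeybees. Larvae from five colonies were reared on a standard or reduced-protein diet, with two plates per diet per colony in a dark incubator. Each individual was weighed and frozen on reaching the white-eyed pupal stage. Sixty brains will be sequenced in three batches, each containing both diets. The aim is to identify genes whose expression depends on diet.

Select three brains at random per plate and fit expression ~ diet + batch, with plate nested in colony as random effects, controlling the false discovery rate. Extra classification is needed when adult workers have lived in cages for about a week, because agemates then diverge into nurse-like and forager-like states whose brain differences can swamp a treatment. Such adults should be typed by cuticular hydrocarbons before selection. These animals were all frozen at one pupal stage, before adult behavioral maturation could begin, so the standard comparison is appropriate.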